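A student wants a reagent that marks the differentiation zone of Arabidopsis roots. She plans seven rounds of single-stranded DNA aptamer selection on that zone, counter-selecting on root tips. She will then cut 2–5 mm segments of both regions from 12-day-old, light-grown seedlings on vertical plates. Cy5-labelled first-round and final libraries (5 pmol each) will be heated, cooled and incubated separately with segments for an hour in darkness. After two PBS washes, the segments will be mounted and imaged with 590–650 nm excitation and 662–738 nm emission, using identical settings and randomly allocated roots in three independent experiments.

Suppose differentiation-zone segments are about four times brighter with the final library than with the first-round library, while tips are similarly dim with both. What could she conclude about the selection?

The first consideration is what else emits in this channel. Light-grown roots can develop chlorophyll in their older tissue, and it absorbs red light and emits near 680 nm, so the differentiation zone could outshine the tip without any aptamer. The decisive comparison, however, is between libraries on the same zone. If first-round segments give one unit and final-library segments give four, autofluorescence can contribute at most one unit to each. To explain the difference, randomly allocated roots would need about four times more pigment in one group across three experiments, which is implausible. A shared background actually understates the enrichment: if it were half a unit, the true binding ratio would be sevenfold.

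Supply and timing come next. Five picomoles is about 3 × 10¹² molecules, or 50 nM in an assumed 100 µl. A segment 3 mm long and 0.12 mm wide has roughly a million square micrometres of surface. Even a generous 10,000 sites per square micrometre would take up only 10¹⁰ molecules, under one percent of the supply, so depletion is unlikely. The DNA diffuses roughly half a millimetre in an hour, ample to reach the surface, and a typical association rate of roughly 10⁵ per molar per second gives binding within minutes. Saturation or loss during washing would tend to compress the difference or remove weak binders.

Finally, the final library might simply be brighter or stickier. It would need to be about fourfold so, and that should also raise the signal on tips, which stay equally dim.

She can therefore conclude that selection enriched sequences that bind the differentiation zone in preference to the tip. This is a property of the pool and does not yet identify a target or an affinity. The next step is to sequence it and test individual candidates against scrambled versions, with unstained segments to quantify the background.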